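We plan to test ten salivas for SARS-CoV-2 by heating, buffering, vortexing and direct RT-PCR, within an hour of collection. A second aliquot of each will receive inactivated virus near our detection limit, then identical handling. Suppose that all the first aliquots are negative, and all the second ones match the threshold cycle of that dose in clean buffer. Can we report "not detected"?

Best answer: Decay during storage would be most people's concern, but you are testing within the hour. Your setup does resemble those where other ingredients of a crude sample mask the target, as when one class of seawater detergent hides another from a dye.

With saliva, resuspended particles can cause false negatives, probably by inhibition, so people settle tubes for five minutes and take the supernatant. Even then, RNase P can amplify while virus is missed. Labs disagree on the benefit, and it needs checking locally with spikes.

Your second aliquots supply the check that matters. Interference would have delayed a weak viral spike in the same saliva, vortexed in the same way, and yours would all be on time. Keep your handling and report those ten as not detected at your assay's limit.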